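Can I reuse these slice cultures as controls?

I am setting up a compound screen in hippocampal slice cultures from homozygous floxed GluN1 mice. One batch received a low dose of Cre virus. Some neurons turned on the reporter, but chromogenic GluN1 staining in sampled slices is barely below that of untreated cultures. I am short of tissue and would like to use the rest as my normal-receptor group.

The usual first move is to trust the dark stain, but Cre acts cell by cell, and expressing neighbors could mask even half the neurons losing their receptors. That size is uncertain in cultures, so count them.

Clamp neurons near −77 mV in magnesium-free solution with GABA receptor blockers and 15 µM glycine. Apply 20 µM NBQX. Surviving slow spontaneous events, abolished by 50 µM D-AP5, mean positive. Exclusively fast events that NBQX silences mean negative. Calculate negatives over cells tested, checking that untreated cells are essentially all positive. Until then, use untreated controls.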